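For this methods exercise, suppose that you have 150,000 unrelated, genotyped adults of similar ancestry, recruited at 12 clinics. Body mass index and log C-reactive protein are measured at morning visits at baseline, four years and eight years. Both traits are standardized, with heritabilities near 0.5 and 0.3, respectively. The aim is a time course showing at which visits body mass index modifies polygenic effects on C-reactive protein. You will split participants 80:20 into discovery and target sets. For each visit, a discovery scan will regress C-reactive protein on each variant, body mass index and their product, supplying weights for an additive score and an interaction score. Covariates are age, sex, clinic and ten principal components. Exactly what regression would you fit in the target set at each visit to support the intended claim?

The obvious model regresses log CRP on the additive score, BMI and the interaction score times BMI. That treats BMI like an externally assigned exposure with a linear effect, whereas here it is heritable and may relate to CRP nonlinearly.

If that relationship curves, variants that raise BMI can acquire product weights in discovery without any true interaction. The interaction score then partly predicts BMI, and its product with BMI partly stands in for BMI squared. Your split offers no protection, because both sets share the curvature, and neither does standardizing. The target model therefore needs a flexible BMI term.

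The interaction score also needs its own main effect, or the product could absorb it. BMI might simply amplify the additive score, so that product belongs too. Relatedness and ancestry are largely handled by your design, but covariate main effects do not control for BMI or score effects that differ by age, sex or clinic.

Yet would any product with measured BMI tell me which trait is the modifier? Suppose inflammation alters genetic effects on weight, so that BMI includes a genetic value g multiplied by CRP. The interaction score would learn g, and multiplying it by BMI would put about g² times CRP among the predictors of CRP. Since g² is never negative, this would not average away, and you could get significance at every visit for the wrong direction.

So I would abandon those products and build a BMI polygenic score, P, from an additive discovery scan. Being calculated from genotypes, it cannot carry a participant's measured CRP. Writing A and I for your additive and interaction scores and C for covariates, my model per visit is:

log CRP = β0 + β1A + β2I + β3P + f(BMI) + β4(I × P) + γ′C + ε.

Here f is a spline. Repeat the whole procedure with the traits exchanged, and test β4 with robust errors at 0.05/6, covering three visits and both directions. I trust this more on direction, though it loses power, so a null visit does not establish absence.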